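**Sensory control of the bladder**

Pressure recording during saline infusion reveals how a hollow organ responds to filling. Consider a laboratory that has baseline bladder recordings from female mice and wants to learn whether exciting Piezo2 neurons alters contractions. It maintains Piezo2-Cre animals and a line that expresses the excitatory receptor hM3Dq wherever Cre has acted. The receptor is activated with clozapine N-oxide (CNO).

Crossing these lines endangers females regardless of the organ under study. With hM3Dq throughout the Piezo2 lineage, doses tolerated by males cause respiratory distress or death, possibly through lung afferents. Neither dose reduction nor intrathecal administration has yielded a safe, effective range.

Expression should therefore be limited anatomically from the start. For the colon, retrograde AAV-hSyn-DIO-hM3Dq-mCherry is injected into the muscle wall of Piezo2-Cre mice that carry no hM3Dq transgene. After two months, pressures are recorded at baseline and within one to two hours of 2 mg/kg intraperitoneal CNO.

Even for the colon, the evidence comes from a single laboratory, and injecting the bladder wall is an extrapolation. Pilot work must establish the volume and timing, confirm labeling in bladder-innervating ganglia, and check vagal and upper thoracic ganglia for spread. Breathing requires close observation.

Both sexes belong in the design and are analyzed separately, with an interaction test. In the colon, males serve as positive controls because females may not become hypersensitive despite good expression. Whether the bladder behaves likewise must be determined.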